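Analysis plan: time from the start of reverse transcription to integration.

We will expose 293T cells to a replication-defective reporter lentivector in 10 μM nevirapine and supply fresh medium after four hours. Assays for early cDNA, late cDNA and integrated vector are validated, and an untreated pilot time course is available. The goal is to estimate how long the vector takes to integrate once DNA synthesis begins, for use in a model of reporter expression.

Establish when synthesis actually resumes before calculating any time to integration. After this dose and pulse, cDNA is likely to stay flat or climb slowly for several hours, particularly the late products. Counting from the medium change would add that recovery period to our estimate.

1. We will run untreated, pulsed and continuously treated arms with matched medium changes. The continuous arm will receive fresh drug and show how much synthesis escapes inhibition.

2. We will collect DNA at the change, hourly for eight hours, and at 24 and 48 hours. Untreated cultures will also be sampled from vector addition. The last harvests will help distinguish postponed synthesis from permanent loss.

3. For each cDNA assay, copies per cell in all arms will be divided by the same untreated reference. Scaling arms to their own maxima would disguise incomplete recovery.

4. We will divide the pulsed slope after the change by the untreated initial slope. A prompt restart requires a ratio near one in the first intervals and clear separation from the continuous arm. Reporter expression days later cannot establish this.

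5. We will vary dose, pulse duration and wash number. Gains from additional washing would suggest carryover, whereas greater deficits after longer pulses would suggest loss of competent particles.

6. Model residuals after the change will be examined separately, since allowing for particle decay may still leave predictions too high. If so, we will try a lag or a fraction that never resumes, and test it on a pulse schedule withheld from fitting.

The medium change will serve as time zero only if these checks support it. Otherwise, we will estimate the interval from the untreated early cDNA and integration curves, acknowledging the spread in entry times. Evidence for slow recovery covers few conditions and its mechanism is unknown, so our own measurements will decide.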